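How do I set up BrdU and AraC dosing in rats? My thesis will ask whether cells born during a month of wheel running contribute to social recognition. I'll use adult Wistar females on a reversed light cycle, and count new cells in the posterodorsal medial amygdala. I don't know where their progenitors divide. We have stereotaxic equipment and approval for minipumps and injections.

Best answer: Start with the geography. You need drugs to meet dividing cells whose location is unknown, and your endpoint lies well off to the side of the usual infusion site. Whenever removal competes with spread, a locally supplied chemical covers a limited territory, even if the supply runs for weeks.

The tempting setup, with both drugs in a ventricular pump, could leave your progenitors outside that territory. You would undercount new cells, and intact recognition would seem to show that they don't matter.

In rats, that setup reaches mainly periventricular progenitors. It appears neither to mark nor to reduce new medial amygdala cells, probably because the drugs are cleared early. The evidence is thin, but assume a miss until you show otherwise.

Inject BrdU intraperitoneally in all animals, once daily through the running month. Common practice is 50–200 mg/kg, so find the lowest well-tolerated dose that gives reliable counts, and treat those counts as relative. Then pilot ventricular AraC against vehicle, counting your nucleus and the anteroventral periventricular nucleus. If both fall, proceed. If neither falls, check delivery and dose. If only the periventricular one falls, consider local infusion, and confirm its knockdown before testing recognition.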